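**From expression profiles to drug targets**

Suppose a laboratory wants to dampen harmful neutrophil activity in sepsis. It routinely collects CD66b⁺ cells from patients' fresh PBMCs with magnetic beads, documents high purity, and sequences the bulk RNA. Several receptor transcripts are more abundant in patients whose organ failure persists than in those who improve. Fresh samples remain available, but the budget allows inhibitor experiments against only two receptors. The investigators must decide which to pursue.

Choosing a target requires knowing which cell expresses it. Bead selection in sepsis can collect CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high CD14⁻CD15⁺ granulocytic cells. Since both are CD66b-positive, a highly pure preparation can still be mixed, and ranking receptors by fold change may favor genes that simply mark its monocytic portion.

Begin by measuring that portion, for which CD14 is indispensable. Stain each sample on both sides of the selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Gate live single cells broadly enough to retain monocytes, then plot CD14 against CD66b. Establish background with fluorescence-minus-one controls, and let the observed populations determine the low/high boundary. Treat CD15 as secondary, because its separation can be poor in sepsis. Report both subsets patient by patient.

Next, consider their contribution to the library:

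Monocytic RNA share = fr/(fr + 1 − f)

Here f is the monocytic cell fraction and r is RNA yield per monocytic cell relative to a granulocyte. With illustrative values of f = 0.2 and r = 4, a fifth of the cells supplies half the RNA. Plot VCAN, CSF1R and each candidate against f, and repeat the outcome comparison adjusting for f. A receptor whose association vanishes may reflect composition.

Then verify the shortlist in sorted CD66b-high CD14⁻ cells, or in preparations depleted of CD14⁺ cells and rechecked. Spend the inhibitor budget on receptors that hold up there.

Describe unsorted material as CD66b-enriched PBMC cells, giving subset percentages or acknowledging that both may be present. Calling them myeloid-derived suppressor cells outright requires a T-cell suppression assay, which cannot identify the active subset in a mixture.

The evidence remains slight and may not apply to healthy donors, other diseases or pellet granulocytes. Local measurements, with imaging to look for monocyte–neutrophil aggregates, should guide the decision.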